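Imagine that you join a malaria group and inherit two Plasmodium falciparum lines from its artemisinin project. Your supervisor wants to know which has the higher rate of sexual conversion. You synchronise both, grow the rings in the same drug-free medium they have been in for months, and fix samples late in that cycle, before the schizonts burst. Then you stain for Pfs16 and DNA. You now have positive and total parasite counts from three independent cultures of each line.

Can we take those counts at face value? Think about when this marker gets us into trouble. If you pulse rings with dihydroartemisinin and stain during the same cycle, the positive fraction may climb even though no extra gametocytes can be found later. The evidence is sparse, and one possible explanation is that the drug turns on a few sexual genes without the development that should follow. In that experiment, you would want recognisable gametocytes on day 4, or an independent reporter, before claiming induction.

Now look at what your rings experienced. They sat in ordinary medium, as their ancestors had for months. There was no drug pulse to separate the marker from development, so you can use Pfs16 in the normal way, to identify early gametocytes.

For each culture, divide the positive parasites by all parasites counted and multiply by a hundred. That gives you three estimates per line. Plot them, compare the means, and give the uncertainty, treating the culture as your unit of replication. Then tell your supervisor how the baseline conversion rates compare.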